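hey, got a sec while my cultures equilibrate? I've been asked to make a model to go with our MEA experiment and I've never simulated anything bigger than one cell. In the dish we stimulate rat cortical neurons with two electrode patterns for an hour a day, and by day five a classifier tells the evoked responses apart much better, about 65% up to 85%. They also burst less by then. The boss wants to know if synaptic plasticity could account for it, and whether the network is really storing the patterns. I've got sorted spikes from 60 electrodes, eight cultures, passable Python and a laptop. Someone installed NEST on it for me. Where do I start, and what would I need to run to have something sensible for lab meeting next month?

Sure! Start from NEST's Brunel network example, cut to 800 excitatory and 200 inhibitory integrate-and-fire cells at 10% connectivity, which a laptop can handle. Add short-term depression (tsodyks_synapse) and adaptation to get culture-like bursts. Give each electrode a small group of cells to stimulate, and record as many units as you have in the dish.

Spend two weeks matching day-one rates, bursts and roughly 65% accuracy with your existing classifier. Then add excitatory STDP with weight normalisation. NEST's standard STDP synapse lacks short-term depression, so the easy route is updating weights in Python between short runs. Simulate minutes of training with faster learning, then freeze the weights to test.

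Run five seeds each of no plasticity, training on your patterns, training on different patterns, and no plasticity with excitability lowered to match day-five bursting. That last one matters because fewer bursts alone could improve decoding. Test familiar and new patterns in each, since storage predicts an advantage for the familiar ones.

First, though, redo your real decoding without trials that had a burst just before the stimulus, matching trial counts across days. If the gain shrinks, that's already a lab meeting slide.

The model can show that plasticity could explain the result. To show storage in the dish, test new electrode patterns, and include unstimulated sister cultures, since maturation also changes bursting.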